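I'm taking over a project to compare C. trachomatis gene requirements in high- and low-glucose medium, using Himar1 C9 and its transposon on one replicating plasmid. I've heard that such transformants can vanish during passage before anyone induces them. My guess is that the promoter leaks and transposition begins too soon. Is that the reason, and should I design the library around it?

My guess is the likely explanation, but it hasn't been demonstrated. The loss itself is real in at least one strain, takes about four to six selected passages, and depends on the C9 allele. Adding a riboswitch doesn't prevent it, so I shouldn't count on tighter regulation alone. E137K transformants survive on the same vector and make chromosomal insertions, which is enough to decide. For the glucose comparison, I'll restore glutamine 131 and build the library with E137K under the tet promoter plus riboswitch A.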